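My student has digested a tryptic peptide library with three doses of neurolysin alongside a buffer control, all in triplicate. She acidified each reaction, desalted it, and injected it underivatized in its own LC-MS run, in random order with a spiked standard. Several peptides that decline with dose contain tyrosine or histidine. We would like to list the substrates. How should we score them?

Most people would start by comparing peak areas with the buffer control, and here that is right. Peptides containing Tyr, His or Cys become unreliable when samples receive separate TMAB-NHS tags, whose impurities can iodinate or cyanylate them unevenly. Your student injected underivatized peptides, so they never met those reagents. Keep them all, whatever their residues. Normalize to the spiked standard, compute 1 − enzyme area / control area, and accept losses that grow with dose and agree across replicates. The tyrosine and histidine peptides qualify on the same terms as the rest.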